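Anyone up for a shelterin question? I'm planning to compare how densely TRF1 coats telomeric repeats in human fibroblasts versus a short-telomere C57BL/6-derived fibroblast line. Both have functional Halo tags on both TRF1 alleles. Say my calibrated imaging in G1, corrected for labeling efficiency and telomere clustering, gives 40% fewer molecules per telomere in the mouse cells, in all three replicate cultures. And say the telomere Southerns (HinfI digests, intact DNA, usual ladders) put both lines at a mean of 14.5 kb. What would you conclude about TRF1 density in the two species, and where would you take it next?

Density is the number of TRF1 molecules divided by the length of telomeric repeat, and the numerator here looks sound. Tagging both alleles leaves no untagged pool, the labeling and clustering corrections address the main counting errors, and imaging in G1 avoids replicated telomeres. Agreement across three cultures makes a chance difference unlikely.

The denominator is less secure. A HinfI Southern measures the terminal restriction fragment, which includes the repeats plus all the subtelomeric DNA out to the nearest cut site. In human cells that extra segment is typically a few kilobases. Mouse chromosome ends have different adjoining sequences, including repetitive DNA that can be poor in restriction sites, so there is no reason to assume the same contribution. Intact DNA and good ladders establish the fragment's size without telling you how much of it is TTAGGG.

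That offset would matter less for ordinary long mouse telomeres, but at 14.5 kb it could account for the whole effect. For illustration, a human fragment with 3 kb of flanking DNA would carry 11.5 kb of repeats. A mouse fragment with 7.6 kb of flanking DNA would carry 6.9 kb, and would hold 40% fewer TRF1 molecules at exactly the same density. Your data would not distinguish that case from sparser coating. I would conclude that this mouse line has less TRF1 per telomere, with density still unresolved.

Next, measure the repeat tracts directly in both lines by long-read telomere sequencing, using reads that span from the subtelomere to the chromosome end, and recalculate molecules per kilobase from the mean tract lengths. If the mouse tracts are about 40% shorter, the result indicates similar density. If the tracts match, the lower density is real and its mechanism is worth pursuing, although it would be a difference between these two lines and not yet between the species.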